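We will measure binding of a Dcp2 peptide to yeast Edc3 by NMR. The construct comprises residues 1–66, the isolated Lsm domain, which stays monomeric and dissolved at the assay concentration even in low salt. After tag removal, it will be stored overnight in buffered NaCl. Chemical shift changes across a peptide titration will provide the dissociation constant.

The standard salt buffer and overnight storage are suitable. Early treatment with arginine becomes relevant when full-length Edc3 forms condensates, which salt and glycerol may fail to clear. This construct is only the Lsm domain and remains dissolved under our conditions, so there is nothing to redissolve. We will measure its concentration, match the protein and peptide buffers, and record a spectrum after each addition. We will then fit the shifts to a single-site model that accounts for ligand depletion, and report the dissociation constant with its uncertainty.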